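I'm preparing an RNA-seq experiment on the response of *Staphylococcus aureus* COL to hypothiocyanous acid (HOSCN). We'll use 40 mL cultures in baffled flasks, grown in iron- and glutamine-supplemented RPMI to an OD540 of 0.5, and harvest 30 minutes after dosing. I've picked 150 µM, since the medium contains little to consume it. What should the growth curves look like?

Your dose comes from reasoning about what the medium lacks. That is risky with any reactive stressor, because the outcome reflects everything the compound meets, including cells whose condition depends on what they grew in. Here, the shortage of obvious scavengers suggests a strong stall, but expect treated and control curves to lie nearly on top of each other. Some genes might still respond, though you would be wrong to present them as the profile of arrested cells.

For this strain, the ranking of media is the reverse of what the chemistry suggests. Even 250 µM HOSCN causes no notable delay in supplemented RPMI. In LB, roughly 135 µM costs the culture an hour and 250 µM costs it two, after which it grows normally. Whether RPMI consumes the oxidant or makes the cells more tolerant is unresolved.

I would keep your density and harvest time, but use LB and about 175 µM freshly quantified HOSCN. Run a four-hour curve beside a buffer control to confirm that the delay extends beyond 30 minutes, and check that viable counts at harvest haven't dropped below pretreatment counts. Before sequencing the LB samples, look for roughly 30-fold induction of the HOSCN reductase gene *merA* on a Northern blot.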